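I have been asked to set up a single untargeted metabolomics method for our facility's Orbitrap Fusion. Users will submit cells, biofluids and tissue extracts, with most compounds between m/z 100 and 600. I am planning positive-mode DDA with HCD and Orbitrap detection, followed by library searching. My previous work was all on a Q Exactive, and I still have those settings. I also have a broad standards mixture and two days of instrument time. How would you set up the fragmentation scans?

Most people would copy the Q Exactive settings and scan fragments from m/z 50, expecting coverage to fifteen times that mass. On the Fusion, useful HCD coverage may end nearer five times the first mass, probably because of inefficient transmission. Compounds above about 250 then lose the large fragments that support library matches and reveal neutral losses.

Spend your first day on this setting. The ratio has limited support and not every lab sees the same behavior, so let your standards decide.

Draft the method with a fixed first mass of 85. Multiplying by five puts its soft upper limit around 425, while a start of 100 would reach around 500. Where a necessary fragment lies well beyond the limit, divide its m/z by five to get another candidate.

Next, select standards from the bottom, middle and top of your range, and measure each starting at 50, 70, 85 and 100. Use identical collision energies, AGC targets and maximum injection times. Tabulate raw intensities for the large fragments and remaining precursor, since normalized spectra can mislead when the base peak changes. Ions that return at higher starts were being lost to the scan range. Keep the lowest value that delivers what you need.

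Then cover what you have excluded. Beginning at 85 removes amino acid fragments at 70, 72 and 84, so offer an extra scan or injection from 50 for precursors under about 250. Unusually large compounds may need their own higher start. Validate both additions.

Leave collision energy for the second day, because missing heavy ions are easily blamed on excessive fragmentation. Try normalized steps of 10, 30 and 50%, looking for residual precursor at 15–45% of the base peak.

Finish with mirror plots against reference spectra, restricted to the overlapping range. Approve the heavy standards separately from the light ones.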